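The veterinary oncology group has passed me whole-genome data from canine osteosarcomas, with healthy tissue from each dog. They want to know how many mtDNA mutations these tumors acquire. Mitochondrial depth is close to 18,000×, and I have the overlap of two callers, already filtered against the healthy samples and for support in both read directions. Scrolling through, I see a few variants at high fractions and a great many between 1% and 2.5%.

Most people would count everything above 1%, since 180 supporting reads looks convincing. But systematic errors accumulate reads too, and can pass all these filters, so my low calls may be badly inflated. I'll default to 5%. That figure rests on limited human data, so I'll use the dogs' own calls above 5% as my reference spectrum and compare the 1–2%, 2–3% and 3–5% bins with it, watching for surplus T>G and fading strand bias. I'll go lower only if all added bins resemble the reference. Abnormal bins stay unresolved.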